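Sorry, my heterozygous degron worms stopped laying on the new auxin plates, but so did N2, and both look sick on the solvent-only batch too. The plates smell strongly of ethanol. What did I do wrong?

Your plates almost certainly contain too much ethanol. Sick N2 on solvent-only plates means you don't need the degron or auxin to explain this, and it is easily fixed.

1. Most likely the stock was too dilute or the volume was off, so check your notes first. The usual recipe is 400 mM IAA in ethanol (70 mg/ml), added at 2.5 ml per litre of NGM cooled to about 55°C. That gives 1 mM auxin and 0.25% ethanol, which should barely smell.
2. If you spread the solution on top or boxed the plates straight away, ethanol may not have evaporated. Mix it into the agar and dry the plates for one to two days in the dark.
3. If both look right, ethanol from spraying may have been trapped in the plates or box. Use a clean, dry container.

Remake the plates and put about ten healthy, unexposed N2 L4s each on plain NGM, solvent-only and auxin plates from the same batch. All should be laying the next day. If even the plain plates fail, replace the medium and bacteria. If only the ethanol-containing ones do, switch to water-soluble K-NAA at 1 mM.

For the real experiment, use degron homozygotes if you can, because a wild-type allele makes protein that auxin won't remove and may hide the phenotype.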